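A surveyor who hears a pika call would naturally assume that the plot is occupied. According to my reading, the caller is sometimes outside it, and droppings that look fresh are sometimes old. These slips accumulate over many visits and inflate occupancy, unless the analysis allows for them using certain records, such as clear sightings.

Something comparable happens when crystals are screened for bound fragments. Software flags whatever departs from the average, so loops that sit differently in each crystal can supply most of the hits. What I take from both is that a wide search harvests its own noise, and I need to know how often it reports something where there is nothing.

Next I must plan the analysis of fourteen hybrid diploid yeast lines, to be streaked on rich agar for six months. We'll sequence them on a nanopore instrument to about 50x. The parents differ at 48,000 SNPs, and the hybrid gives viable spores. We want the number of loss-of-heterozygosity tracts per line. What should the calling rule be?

Each still-heterozygous stretch is an unoccupied plot or an unbound crystal, and there are thousands. If awkward sequence occasionally hides one allele at neighbouring sites, I'll record a conversion that never occurred. I suspect that a permissive rule would overcount, mostly among tiny tracts.

With short reads, even at 70x after unique mapping and indel realignment, tracts under ten SNPs can be spurious, particularly those of two or three. The likely explanation is miscalled diploid genotypes. Nanopore errors differ, so I can borrow ten only provisionally, applying it before merging runs. I'll sporulate several of these lines and sequence all four spores from one tetrad each, as my clear sightings. Real losses should come out 4:0. My rule will be the lowest marker count at and above which the spores contradict nothing. Anything smaller stays uncounted, or is reported separately if spores or Sanger sequencing confirm it.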